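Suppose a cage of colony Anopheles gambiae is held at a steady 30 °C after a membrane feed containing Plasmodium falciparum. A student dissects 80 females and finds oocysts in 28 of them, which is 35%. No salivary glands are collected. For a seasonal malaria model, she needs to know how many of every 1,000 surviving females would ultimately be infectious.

Of 1,000 survivors, about 350 have established infections. That count reflects only early heat losses. A fraction C of those later develop gland sporozoites, giving 350 × C infectious females.

Although C approaches one at moderate temperatures, it plunges beyond 28 °C to around one-seventh at 30 °C. She should therefore expect about 50, however quickly the successful parasites mature. Nothing is subtracted twice, since C is conditional on oocysts.

She should propagate uncertainty in both factors. The borrowed value has slender support, and following another cage's glands to their plateau would test it.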